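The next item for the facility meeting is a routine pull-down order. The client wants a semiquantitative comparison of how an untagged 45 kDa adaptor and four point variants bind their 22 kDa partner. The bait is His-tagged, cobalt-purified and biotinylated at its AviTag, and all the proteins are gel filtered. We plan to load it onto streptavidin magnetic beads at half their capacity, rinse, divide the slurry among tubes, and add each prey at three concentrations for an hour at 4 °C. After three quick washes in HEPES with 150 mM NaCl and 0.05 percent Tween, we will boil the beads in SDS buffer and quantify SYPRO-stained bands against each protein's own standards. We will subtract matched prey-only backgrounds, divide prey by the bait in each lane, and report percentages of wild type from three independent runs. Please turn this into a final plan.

We are dividing by the bait band, so we need to trust what boiling releases. Biotin holds tightly to streptavidin and recovery may be incomplete, but hot SDS should free most of a singly biotinylated protein. Every tube comes from one loaded slurry and gets the same treatment, so any shortfall should largely cancel relative to wild type. Boiling also sheds streptavidin, mostly as a monomer near 13 to 15 kDa, below both our tagged bait and the 45 kDa prey. Any surviving oligomers would also appear in the prey-only lanes that we subtract.

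Could the washes distort the comparison? A variant that dissociates quickly may look weaker than its equilibrium affinity warrants. That is a real limit, but retention after identical washes is a fair answer to a semiquantitative request. Saturation could hide a modest defect, though three prey concentrations give us a good chance of recognising it.

We have little reason to fear uneven bait loading, since the beads are at half capacity, and the rinse removes unbiotinylated material before we divide them. Gel filtration should have cleared free biotin and existing aggregates. A sticky variant will show up in its own background lane, and protein-specific standards cover staining differences and show whether bands fall within the linear range. None of these seems likely to produce a false ranking.

We will run the order as proposed, loading and splitting one bead batch per run, binding each prey at three concentrations for an hour at 4 °C, washing three times, boiling and quantifying with SYPRO. The client will receive background-subtracted prey-to-bait ratios as percentages of wild type at each concentration, from three independent runs.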